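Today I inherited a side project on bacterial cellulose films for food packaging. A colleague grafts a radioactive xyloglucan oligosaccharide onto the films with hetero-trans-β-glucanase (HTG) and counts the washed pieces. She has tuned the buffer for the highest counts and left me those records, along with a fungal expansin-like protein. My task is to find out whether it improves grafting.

What catches my eye is that the buffer was tuned with HTG alone. That puts it at the enzyme's best pH, where a helper's effect can be invisible. The expansin EXLX1 behaves this way, offering HTG next to nothing at 5.5, moderate help at 6–6.8 and most at 4.5. One protein pair is thin grounds for predicting a fungal protein, so I'll map the response myself.

I'll cut equal-weight pieces for pH 4.5, 5.5, 6.0 and 6.8, allowing triplicates with the protein and with its storage buffer at every value. Scaled-up dummy mixtures will reveal the true pH, and a day-long pilot will show when to stop while all reactions remain linear.

From counts corrected against killed enzyme, I'll work out extra incorporation per hour alongside fold stimulation, which overstates gains when controls are slow.

Any promising pH then gets four follow-ups. More helper should give more grafting, helper alone should give none, excess albumin should leave the benefit intact, and switching to a soluble donor should abolish it.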